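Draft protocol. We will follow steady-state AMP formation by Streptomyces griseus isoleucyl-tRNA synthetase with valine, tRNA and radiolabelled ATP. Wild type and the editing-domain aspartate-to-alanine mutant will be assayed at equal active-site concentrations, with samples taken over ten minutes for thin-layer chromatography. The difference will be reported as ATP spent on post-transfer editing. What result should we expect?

Comments. The subtraction assigns everything a mutant loses to the activity it was built to lack. Because one change can impair several activities, this tends to inflate the intended one. Antibody mapping has the same weakness: a mutation that plugs a gap in HIV's sugar covering also blocks antibodies that bind next door, exaggerating the response to the gap.

Here AMP comes from synthesis as well as editing. Expect less from the mutant, but part of the drop may reflect slower turnover. Although remote from the synthetic site, this substitution slows both transfer and steady-state aminoacylation roughly three- to fourfold in S. griseus. The cause is unknown, and the E. coli mutant's normal transfer does not carry over. Revise as follows.

1. Plan the mutant's sampling around one third of wild-type synthetic speed.
2. Measure its AMP and aminoacyl-tRNA formation in parallel, without applying that factor as a correction.
3. Read a rate ratio near one as no detectable pre-transfer editing.
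4. Otherwise, report the remaining editing as k(AMP) − k(aa-tRNA), and run a control without tRNA to test its dependence on tRNA.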